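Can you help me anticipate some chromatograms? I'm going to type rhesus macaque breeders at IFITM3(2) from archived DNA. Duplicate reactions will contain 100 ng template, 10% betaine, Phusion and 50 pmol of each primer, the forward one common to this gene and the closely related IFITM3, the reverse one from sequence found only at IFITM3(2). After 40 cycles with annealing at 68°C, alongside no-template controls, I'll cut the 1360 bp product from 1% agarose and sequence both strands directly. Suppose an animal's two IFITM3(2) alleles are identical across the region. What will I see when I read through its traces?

Your forward primer will bind both genes, so IFITM3 could in principle contribute mixed peaks. Without a reverse site, however, it is copied only linearly. Roughly 30,000 starting copies would yield at most about a million strands over 40 cycles, against tens of billions or more of the intended product. Those strands also lack a defined length, so gel excision leaves most behind. A visible second peak needs roughly 10–20% of the template, which would require substantial reverse mispriming. That is unlikely with a locus-specific primer at 68°C. The shared primer is also harmless during sequencing, because it then sees essentially only your purified product.

Phusion errors are rare and scattered among molecules, as is most damage in archived DNA, so neither should produce a consistent second peak with this much amplifiable template.

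You should see one clean sequence, with single peaks and agreement between duplicates and between strands wherever they overlap. Any homozygous difference from the reference will also be a single peak. Expect the first 20–40 bases to be untidy and quality to fade after roughly 700–900 bases, so the reads will overlap only around the middle of the 1360 bp product.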